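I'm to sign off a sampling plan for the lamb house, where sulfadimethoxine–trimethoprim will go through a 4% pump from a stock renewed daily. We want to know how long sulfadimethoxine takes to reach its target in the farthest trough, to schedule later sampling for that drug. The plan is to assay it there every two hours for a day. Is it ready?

Two ingredients will go through the plumbing and only one will be measured, which makes me pause. Components that differ in solubility can part company on the way. Trimethoprim can arrive at around 5% of target with sulfadimethoxine near normal, probably because it precipitates, so any claim about its dose would need its own trough assay.

But that error requires someone to infer one drug from the other. Our question is when sulfadimethoxine arrives, and we are measuring that very drug at the trough concerned. Most of the trimethoprim could go missing and the answer would still be correct. I'll approve the single assay and the schedule as written.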